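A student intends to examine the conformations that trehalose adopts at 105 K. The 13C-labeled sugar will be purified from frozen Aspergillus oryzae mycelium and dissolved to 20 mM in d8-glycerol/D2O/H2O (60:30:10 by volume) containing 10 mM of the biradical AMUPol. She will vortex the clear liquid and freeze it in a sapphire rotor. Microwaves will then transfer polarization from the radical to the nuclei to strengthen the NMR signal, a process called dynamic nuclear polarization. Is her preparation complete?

**1. In what kind of sample is simple mixing known to fail?**

It fails in Aspergillus fumigatus mycelium that has been dialyzed and previously frozen. That material gains no signal when merely mixed with radical solution, but gains around thirtyfold when ground in it. Grinding probably carries radical into the cell wall, although it could instead break up clumps and blend trapped water with glycerol, helping the sample freeze as an even glass.

**2. Could either obstacle affect the trehalose?**

Neither could, because the sugar is fully dissolved. Its fungal origin and time in the freezer no longer matter. No wall separates it from the AMUPol, and there are no clumps to hold water apart from the glycerol. Vortexing distributes sugar, radical and solvent throughout one liquid, whichever explanation is right for the mycelium.

**3. What should the student do next?**

She should follow her plan as written, since grinding has nothing to act on. She vortexes the solution, pipettes it into the rotor, cools it and records her spectra.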